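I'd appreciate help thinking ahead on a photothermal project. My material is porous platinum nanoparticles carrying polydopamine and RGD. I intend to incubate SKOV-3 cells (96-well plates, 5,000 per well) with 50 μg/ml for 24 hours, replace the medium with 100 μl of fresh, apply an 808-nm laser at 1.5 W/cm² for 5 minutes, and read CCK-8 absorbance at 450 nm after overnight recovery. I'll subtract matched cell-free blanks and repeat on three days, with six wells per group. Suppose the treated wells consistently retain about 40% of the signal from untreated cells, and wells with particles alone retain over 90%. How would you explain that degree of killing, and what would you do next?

CCK-8 works best with soluble, nearly colourless treatments, because it assumes that only cellular metabolism generates colour. Your particles are dark, polydopamine is redox-active and platinum is catalytic, and cell-free blanks won't fully reproduce what the cells retain. However, assuming 100 μl dosing, each well receives only 5 μg, and the medium change removes what is still suspended. I'd roughly expect a few hundredths of an absorbance unit from the remainder, against a control signal near one. Extra colour would also understate killing, while the particle-only result argues against substantial suppression of the assay.

Could the laser alone be responsible? Water absorbs roughly 0.6% of 808-nm light over your 3 mm depth. With about 0.5 W entering the well for five minutes, that gives roughly 2 °C of warming even without heat loss. Unpigmented cells also absorb weakly, and killing this quickly generally needs temperatures in the upper forties or above. The laser alone is therefore very unlikely to explain a 60% loss.

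I would read your result as photothermal injury. Bound and internalised particles convert the light to heat, damaging proteins and membranes and leaving about 40% of the control metabolic activity, with little toxicity in the dark. After overnight recovery, that probably reflects substantial death plus some slowed growth among survivors. Next, I'd confirm death with calcein/propidium iodide imaging and record the temperature during irradiation, including laser-only wells, which should stay close to untreated ones. Then vary particle dose and exposure time, and compare against particles lacking RGD, measuring platinum uptake by ICP-MS, to learn whether targeting contributes to the effect.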